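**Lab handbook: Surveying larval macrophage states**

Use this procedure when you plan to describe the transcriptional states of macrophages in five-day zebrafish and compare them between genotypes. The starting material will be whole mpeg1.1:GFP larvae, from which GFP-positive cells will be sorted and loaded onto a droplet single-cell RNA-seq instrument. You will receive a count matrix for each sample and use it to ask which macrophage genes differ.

Sort on GFP alone for this procedure. The gate admits several cell types besides macrophages, which matters when their RNA is merged into a bulk library and read as macrophage expression. Here each cell receives its own barcode and is identified afterwards, so the sort only has to enrich.

1. **Prepare independent pools of larvae for each genotype.** Comparisons need biological replicates, however many cells each sample yields. Process the genotypes side by side so that handling is comparable.
2. **Dissociate, filter and keep the suspension cold.** Removing clumps prevents blockages, and prompt handling preserves viability.
3. **Collect live, GFP-positive singlets.** Set the boundary with nontransgenic larvae and leave it unchanged between samples, so that all are enriched in the same way.
4. **Count the cells and load at the recommended concentration.** Overloading puts two cells into more of the droplets.
5. **Filter out poor-quality cells and likely doublets.** A barcode shared by two cells can resemble a new cell state.
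6. **Cluster the cells and name them by markers.** Use *mfap4* to find macrophages. Expect other cells marked by *mpx* (neutrophils), *cldnh* (metaphocytes), *hepacam2* (dendritic-like), *eomesa* and *gata3* (NK-like), or *col1a2* (skin/collagen). Their presence is normal and does not mean that the sort failed.
7. **Compare genotypes within the macrophages.** Treat each larval pool as the replicate, since cells from one pool are not independent samples.
8. **Confirm populations of interest by HCR in situ hybridization.** This shows whether, and where, cells with those markers occur in the animal.

There is no purity threshold to meet before loading and no reason to wait for a second reporter cross. Book the sorter and proceed with the ordinary GFP gate.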